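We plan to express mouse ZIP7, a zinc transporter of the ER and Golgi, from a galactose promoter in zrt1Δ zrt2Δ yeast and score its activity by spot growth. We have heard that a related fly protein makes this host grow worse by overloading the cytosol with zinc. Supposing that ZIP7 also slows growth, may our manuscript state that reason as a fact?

We will state the cause as fact for Drosophila Catsup expressed from pYES2 in ZHY3. It releases organellar zinc, and the resulting cytosolic excess slows growth despite the host's poor uptake. For mouse ZIP7, that is a reason to check. Slow growth alone will count as evidence neither of zinc excess nor of failed transport.

We will spot tenfold dilutions of the ZIP7 and empty-vector strains together on galactose/raffinose plates containing no addition, 20 µM of the chelator TPEN, or 3 mM ZnCl₂. These will grow at 30 °C beside a non-inducing dextrose plate.

The primary comparison will be the ZIP7 strain with TPEN against the same strain without it. A smaller gap between strains will not qualify as rescue, since inhibiting the control also produces one. Zinc add-back to TPEN plates will check metal specificity, and a comparably expressed transport-dead mutant will check expression burden. Rescue by zinc would instead suggest secretory depletion.

If TPEN rescues and zinc selectively worsens growth, we will write that the defect points to zinc excess and is consistent with ZIP7 transporting zinc into the cytosol.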